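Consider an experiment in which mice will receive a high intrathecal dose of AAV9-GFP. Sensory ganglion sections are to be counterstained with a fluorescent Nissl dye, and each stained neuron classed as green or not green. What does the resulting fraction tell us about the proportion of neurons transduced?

Counting requires staining, so k green cells among n stained neurons gives k/n. In these ganglia, some intensely green neurons lack Nissl staining. Restoring x of them gives (k + x)/(n + x), which is higher, though possibly barely.

Therefore, outline on Nissl, then count x in unsaturated images of the highest-expressing ganglia, requiring visible nuclei. If the gap matters, try searching all samples and report both fractions, because this unvalidated, green-only addition could overcorrect.

Some neurons are replaced by satellite glial nodules and enter neither fraction. Examine damage separately, and where lesions exist, attribute the fraction to surviving neurons.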